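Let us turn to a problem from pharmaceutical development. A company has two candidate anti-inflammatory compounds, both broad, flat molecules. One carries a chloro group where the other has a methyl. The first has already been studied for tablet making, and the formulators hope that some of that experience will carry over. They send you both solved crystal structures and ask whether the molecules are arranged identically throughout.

Most of you would open Mercury, run Crystal Packing Similarity, and stop if all 15 molecules matched. But where are those fifteen? With very flat molecules, they may all belong to one double layer. Think of identical sandwiches piled up in two different ways. Examining one sandwich tells you nothing about the pile.

You might try XPac instead, which looks for shared repeating arrangements called constructs. Now imagine a three-dimensional chessboard. The black cubes repeat in every direction, whatever occupies the white ones. Likewise, XPac can report a 3-D construct from alternate molecules alone, with a low dissimilarity index and no solvent present.

The blind spots differ, so we use both programs. First, run XPac on corresponding core atoms at its default tolerances, and look for molecules left out of the construct. That inspection is essential.

Second, return to Mercury and allow molecular differences. Start with 20% on distances and 20° on angles, and ask for at least 20 molecules. For very flat ones, take 30 if you can afford the computation.

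Third, look at the overlay. Does it get out of the sandwich? If not, enlarge it, because those numbers are only a guide. Inspect near misses to judge your tolerances.

Fourth, write down how many matched along with the root-mean-square deviation, which describes only those molecules. Put the cells in a common setting and follow up any doubled axis.

You may tell the formulators "isostructural" only when the construct holds every molecule and the bigger cluster matches entirely. Quote both fit scores, the count, the atoms and the tolerances. With XPac alone, say "shared 3-D construct". If the programs disagree, explain which part is common and how the remainder departs from it.

Finally, swapping chloro for methyl guarantees nothing. And should a third candidate arrive, compare it with both, since different pairs may share different layers.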